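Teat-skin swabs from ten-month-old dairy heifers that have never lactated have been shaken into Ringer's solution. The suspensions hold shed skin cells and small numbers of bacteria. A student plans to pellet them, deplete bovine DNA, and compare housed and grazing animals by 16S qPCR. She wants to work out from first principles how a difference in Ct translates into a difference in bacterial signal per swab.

Centrifuge the suspensions as they are, treating both groups alike. Product after c cycles equals fN(1 + E)^c, where N is starting copies, f is the fraction recovered in amplifiable form, and E is efficiency. In raw milk, spinning before adding EDTA clots casein and lowers f in host-depleted preparations. These animals have never given milk, so their swabs supply no casein to clot. With comparable f, it cancels at threshold, leaving N(housed)/N(grazing) = (1 + E)^(Ct grazing − Ct housed). She can apply that usual formula to samples clearly above her swab blanks.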